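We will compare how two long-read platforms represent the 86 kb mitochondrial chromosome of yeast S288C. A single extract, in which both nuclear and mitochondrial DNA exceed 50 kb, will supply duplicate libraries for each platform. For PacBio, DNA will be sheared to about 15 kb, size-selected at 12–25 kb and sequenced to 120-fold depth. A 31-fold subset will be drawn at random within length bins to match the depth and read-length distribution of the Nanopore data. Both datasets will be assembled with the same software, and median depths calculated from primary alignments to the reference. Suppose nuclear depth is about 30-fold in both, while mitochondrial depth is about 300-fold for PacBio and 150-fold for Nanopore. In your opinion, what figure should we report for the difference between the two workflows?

I picture a mitochondrial DNA molecule leaving the shared extract. It is AT-rich and probably a piece of a linear concatemer, and it is long, like its nuclear neighbours. Could size selection discard it preferentially? That would matter if it arrived already broken into short pieces, but both populations exceed 50 kb, so shearing should put them in much the same window. Drawing reads at random within length bins should then preserve their proportions, since it would take very different length distributions to manufacture a twofold shift.

My molecule might also ligate, sequence or pass quality filters differently because of its composition or branched structure. Those effects could be substantial, but they belong to the workflows being compared. At alignment, a read crossing the reference's artificial ends loses its supplementary portion, which mainly lowers depth near those ends. With matched read lengths and median depths, that should largely cancel.

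I would report about twofold higher mitochondrial representation with the PacBio workflow, from mitochondrial-to-nuclear depth ratios of about 10 versus 5. The 120-fold starting depth needs no further correction. I would describe this as a difference between whole workflows, since it does not show which ratio is closer to the true copy number.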